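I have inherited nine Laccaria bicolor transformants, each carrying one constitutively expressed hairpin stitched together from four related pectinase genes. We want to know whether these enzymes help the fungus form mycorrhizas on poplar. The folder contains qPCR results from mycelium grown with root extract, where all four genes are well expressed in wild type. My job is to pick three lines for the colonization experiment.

I could sort the spreadsheet, but it describes mycelium in a flask, and we will be scoring roots. A gene silenced in extract can escape in the plant, or even exceed wild type, despite the constitutive promoter. The evidence comes from a few pathogens, so I need to check our mutualist directly.

First I'll follow wild type on poplar to find early and established stages covering each gene's induction. Then, before discarding anything, I'll inoculate plants with all nine candidates, wild type and an empty-vector control, in at least three biological replicates.

From colonized roots I'll measure each target and the untargeted paralogs, with primers outside the hairpin fragments. Target Cq minus the mean Cq of stable, fungus-specific references gives ΔCq. Subtracting the ΔCq of wild type on roots at that stage gives ΔΔCq, and relative expression is 2^(−ΔΔCq) if efficiencies are near 100%.

Those root values will decide my three lines, gene by gene, since an average could hide an overshoot. If one gene always escapes, I'll redesign or leave it out of our claim.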